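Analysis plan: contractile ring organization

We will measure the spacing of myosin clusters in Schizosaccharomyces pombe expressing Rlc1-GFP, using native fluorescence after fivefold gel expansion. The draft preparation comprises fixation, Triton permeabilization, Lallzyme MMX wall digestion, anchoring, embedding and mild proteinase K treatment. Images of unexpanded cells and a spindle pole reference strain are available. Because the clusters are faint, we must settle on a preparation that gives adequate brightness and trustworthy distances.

The natural first move would be to protect GFP by adding PMSF to the wall digest. We will not do so, because Lallzyme's weak protease activity appears to complete the homogenization that minimal proteinase K cannot achieve alone. Inhibited cells may reach only about half the intended size, so dividing by the gel's expansion factor would understate cluster spacing.

We will instead remove the early Triton step and polymerize with 0.05% fresh glutathione. Proteinase K will be calibrated by tyrosine release from casein and applied at 3 U/ml effective activity for 30 minutes at 37°C. The nominal dose will equal 3 U/ml divided by the active fraction.

A preparation will enter the analysis only if cell width and nuclear diameter both increase about fivefold. Anaphase spindle pole intensity will track losses at each step. Any change to wall digestion will trigger a new proteinase K titration.

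Since support for the inhibitor effect is qualitative, we will check it on one separate PMSF-treated aliquot, excluded from spacing estimates.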